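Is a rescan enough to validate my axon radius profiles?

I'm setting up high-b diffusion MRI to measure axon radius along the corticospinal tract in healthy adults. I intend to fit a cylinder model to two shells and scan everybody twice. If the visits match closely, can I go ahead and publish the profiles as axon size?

Best answer: No. In this tract, spherical-mean and spherical-variance radii each repeat within roughly 5%, yet the first typically runs about 10% higher and their profiles barely agree. Your model says they should coincide.

Calculate both from segment averages away from crossings, then apply paired tests and Lin's concordance. Don't simply switch to variance, which cancels simulated somas but still rises, along with the mean estimate, when astrocytes or oligodendrocytes are simulated. If the difference outlasts checks of your fitting and diffusivity assumptions, publish both profiles as effective MR radii without naming a culprit.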